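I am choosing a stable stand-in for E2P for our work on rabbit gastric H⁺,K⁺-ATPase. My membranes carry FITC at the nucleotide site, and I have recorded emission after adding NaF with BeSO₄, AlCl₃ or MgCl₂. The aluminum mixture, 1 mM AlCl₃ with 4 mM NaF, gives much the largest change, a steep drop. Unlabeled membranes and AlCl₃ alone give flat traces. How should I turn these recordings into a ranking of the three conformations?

First take the aluminum trace out of the ranking. That mixture can strongly quench FITC on this pump, apparently regardless of conformation, and real signals are only about 7–8%. Your controls would be flat either way, because one lacks dye and the other lacks aluminum fluoride. Characterize that state structurally or with a radiolabeled antagonist.

Then compare the other two with true E2P:

1. Prepare three stirred cuvettes containing about 7 µg/mL membranes in potassium-free buffer with 1 mM MgCl₂, at pH 7.0 and 37 °C. Use 495 nm excitation and 515 nm emission.
2. Make E2P in the first with 5 mM MgCl₂ and 5 mM phosphate.
3. Give the second 1 mM BeSO₄ and 4 mM NaF, and the third 5 mM MgCl₂ and 10 mM NaF.
4. Record for ten minutes, correct for dilution and drift, and calculate 100 × (plateau − baseline)/baseline.

Beryllium fluoride should rise about as much as the reference, while magnesium fluoride should fall. A match supports your choice of stand-in, but does not establish that the luminal gate is open.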